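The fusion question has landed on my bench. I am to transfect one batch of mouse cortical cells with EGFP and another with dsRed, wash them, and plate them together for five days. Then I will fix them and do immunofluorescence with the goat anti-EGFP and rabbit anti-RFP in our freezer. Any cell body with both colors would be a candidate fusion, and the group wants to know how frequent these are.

My whole readout is overlap, so I need to know whether an unfused cell can produce it. With one combination of goat anti-EGFP and rabbit anti-RFP, it can: EGFP-only cells stain for both reporters, while dsRed cells keep their single color. If that comes from the anti-RFP recognizing EGFP, plating the batches separately would not prevent it, and in any case the unmixed green cells are where I should look.

I will keep some of each batch unmixed, give both the complete stain, and image them at the settings for the mixed cultures. Clean dsRed cells will not be enough. Any red staining of the unmixed EGFP cells means that I need a different antibody combination, tested as a whole on both batches, before staining and counting new mixed coverslips.

I cannot get around this by calling every green cell EGFP-only, as that would erase real fusions too. I will count candidate fusions only with a set that leaves the unmixed green cells without red and shows the unmixed red cells cleanly.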